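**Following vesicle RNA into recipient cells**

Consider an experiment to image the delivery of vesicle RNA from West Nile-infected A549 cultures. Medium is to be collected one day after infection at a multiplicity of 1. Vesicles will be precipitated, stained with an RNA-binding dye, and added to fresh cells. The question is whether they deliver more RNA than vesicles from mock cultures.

Pellets precipitated from infected medium contain viral RNA as well as host RNA, and a general RNA dye does not distinguish them. Heating removes detectable infectivity, yet some viral RNA persists. When RNase A is present during heating, that RNA falls below the detection limit of endpoint RT-PCR, a result known for at least one strain in this system.

Before staining, therefore, supplement clarified infected and mock media with RNase A at 1 U/mL and incubate at 56°C for 30 minutes. Centrifuge at 3,000 × g for 15 minutes at 4°C, then precipitate the supernatant with ExoQuick-TC. Reserve part of each pellet for viral RT-PCR, and establish inactivation by plaque assay before using a microscope outside containment.

The resulting vesicles appear intact and contain host RNA. The fraction of vesicles and cargo lost is unknown, however, and normal appearance does not prove normal uptake. Frame the experiment as a comparison between identically treated preparations, and stain only those in which the viral RNA test is negative.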